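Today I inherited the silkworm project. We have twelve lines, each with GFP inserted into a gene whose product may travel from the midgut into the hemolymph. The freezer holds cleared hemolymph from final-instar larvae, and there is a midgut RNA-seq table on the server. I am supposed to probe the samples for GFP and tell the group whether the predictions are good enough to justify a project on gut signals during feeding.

Suppose all twelve predictions are right. How many bands would I get? I cannot say yet, because a fusion might misfold, stay in the cell, lose its tag or vanish into antibody background. Losing half or more is plausible, though the evidence is slim and comes from another insect. One bright storage protein lane would tell me little about those losses.

My first job, then, is to find five or more lines with similar endogenous tags on proteins already proven to circulate. I want scarce and plentiful, small and large, cleaved and uncleaved, much like my candidates.

Everything needs identical handling, so I will collect fresh samples together. Untagged larvae will reveal background bands, and larvae with intracellular GFP will reveal leakage. For any line, I will accept only a repeatable band of the predicted fusion size, missing from untagged larvae and stronger than leakage explains. Everything else goes down as "not detected, inconclusive."

I must resist discarding controls that fail, since those failures are what I am measuring. If k of n appear, sensitivity is s = k/n and my miss rate is 1 − s. The 95% Wilson limits on s are [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84), and they will be wide. If k is zero, I stop and fix the assay.

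Now I have a benchmark of 12 × s. At a sensitivity of one third, four detections would fit a perfect list, while the other eight would remain unproven. Falling far below the benchmark would point to bad predictions or overly easy controls.

I cannot assume the RNA-seq predicts the blanks. I will check with a Mann–Whitney test of transcript levels in detected versus undetected lines. For any missing protein we care about, I will try enrichment or tagged midgut overexpression, remembering that the latter demonstrates only the capacity to circulate.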